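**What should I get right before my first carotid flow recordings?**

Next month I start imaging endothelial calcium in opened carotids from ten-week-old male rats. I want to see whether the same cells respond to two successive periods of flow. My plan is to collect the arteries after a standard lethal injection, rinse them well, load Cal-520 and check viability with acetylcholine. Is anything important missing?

Change the lethal injection to an approved CO₂ overdose, which leaves the flow response normal. Your unit's standard product could be Pentoject, and that brand of pentobarbital almost abolishes flow-evoked endothelial Ca²⁺ signals in excised rat carotids. Your rinse won't fix it. Your viability check won't reveal it either, since around 90% of cells still respond to acetylcholine. Where injection is required, ask for Euthatal by name at 200 mg/kg intraperitoneally, which preserves the response.

Use fresh saline at pH 7.4 with 2 mM pyruvate, as peaks are about a quarter smaller without it. Load the pinned arteries with 5 µM Cal-520/AM (0.02% Pluronic F-127, 0.35% DMSO) for 30 minutes at 37 °C, wash, and rest them for 30 minutes at room temperature. Mount them face down on 200 µm spacers in a 1.5 cm wide chamber. Image at 10 Hz during two runs at 1.5 ml/min, 20 minutes apart, and add 100 nM acetylcholine afterwards.

Write CO₂ on your animal request now, before the first session is scheduled.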